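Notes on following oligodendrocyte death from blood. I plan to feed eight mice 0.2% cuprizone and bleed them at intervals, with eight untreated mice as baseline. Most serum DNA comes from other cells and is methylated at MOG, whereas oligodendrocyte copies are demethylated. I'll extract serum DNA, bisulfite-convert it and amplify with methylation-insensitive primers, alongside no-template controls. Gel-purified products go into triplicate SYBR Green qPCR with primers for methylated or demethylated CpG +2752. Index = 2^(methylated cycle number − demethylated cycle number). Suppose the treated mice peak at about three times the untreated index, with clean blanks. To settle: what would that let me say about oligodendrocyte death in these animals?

I start with a MOG fragment leaving a dying oligodendrocyte. If it escapes local phagocytes and reaches blood, it is cleared within minutes to hours, so I am sampling recent release. Its methylation state survives that journey and extraction. While the blood clots, it is joined by methylated leukocyte DNA, which makes me wonder about the denominator. To produce my result alone, that background would have to fall about threefold in treated mice. With matched clotting times this seems unlikely, and any extra DNA from cuprizone injury to other tissues would tend to lower the index.

Next, bisulfite converts the fragment's unmethylated cytosine, and the first PCR copies it among a large excess of methylated relatives. In the qPCR, my demethylation-specific primer could occasionally extend on those relatives, and clean blanks would not reveal this because they contain no template. However, such mispriming should give a roughly constant signal per methylated copy. Since my index divides by the methylated signal, it creates a similar floor in both groups. To manufacture a threefold rise, about 1.6 cycles, mispriming would have to differ systematically between identically prepared products. It is much likelier to shrink a real increase. For example, if half the untreated index were background, a threefold rise would represent a fivefold rise in the true fraction. A fully methylated template and a few known mixtures would locate that floor.

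I could therefore say that treated mice have an increased share of demethylated MOG DNA in serum, supporting increased oligodendrocyte death around those bleeds, as expected with cuprizone. I would report a threefold rise in the index, without translating it into three times as many dead cells, because background, release and clearance all affect the scale.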